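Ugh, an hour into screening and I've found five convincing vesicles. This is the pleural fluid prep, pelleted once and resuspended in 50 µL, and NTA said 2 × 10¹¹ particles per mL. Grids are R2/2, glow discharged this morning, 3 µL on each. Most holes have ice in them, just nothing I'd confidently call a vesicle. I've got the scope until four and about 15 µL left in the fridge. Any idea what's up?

Most likely it's just too dilute for cryo. At 2 × 10¹¹ per mL, a 2 µm hole with 100 nm of ice holds about 0.06 particles, or one per 16 holes. NTA also counts protein aggregates and lipoproteins, which are plentiful in a once-pelleted pleural prep, so real vesicles could be much rarer than that.

Spend ten minutes on the current grid looking at the carbon, hole edges and thicker ice, at about 3 to 5 µm underfocus. Vesicles often stick to the carbon or get pushed out of thin hole centres. If they're there, collect there. A clean, empty background everywhere points to low numbers, while a dense, grainy one suggests protein is hiding them. Check for large clumps too, which would mean the pellet never dispersed.

If you can freeze again today, use repeated applications. Mix the sample gently by pipetting, put 3 µL on a freshly glow-discharged grid, wait one to two minutes in high humidity, wick from the edge without letting it dry, and repeat for three applications before the normal blot and plunge. If you have grids with a thin continuous carbon or graphene oxide layer, try one with a single 3 µL drop for two to five minutes, as vesicles accumulate on the film. Those two grids use 12 µL. I wouldn't put such a small volume in a concentrator, because you'd probably lose much of it.

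If refreezing before four isn't realistic, montage the best squares at a magnification where you can just spot vesicles, then take close-ups only of the candidates. The leftover sample will do for negative stain, which tolerates lower concentrations.

For the next prep, start with five to ten times more fluid, add a size exclusion step to remove protein, and finish in about 20 µL, aiming for at least 10¹² per mL.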